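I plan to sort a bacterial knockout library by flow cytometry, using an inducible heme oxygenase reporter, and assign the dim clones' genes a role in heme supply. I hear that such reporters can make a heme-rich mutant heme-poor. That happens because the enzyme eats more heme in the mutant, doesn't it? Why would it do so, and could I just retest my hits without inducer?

Calling dim clones heme-supply mutants could get a gene's role backwards. With this kind of reporter, a mutant that ordinarily exceeds wild type in heme can fall below it, even by chemical assay. Unequal consumption is a reasonable guess, but so is the cost of making the reporter proteins. Omitting inducer won't settle things, since a leaky promoter still supplies oxygenase. Use the sort to nominate genes, then grow each key knockout and its parent with empty vector in matched cultures. Assay heme chemically per unit biomass, and assign roles from that mutant-to-parent ratio.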